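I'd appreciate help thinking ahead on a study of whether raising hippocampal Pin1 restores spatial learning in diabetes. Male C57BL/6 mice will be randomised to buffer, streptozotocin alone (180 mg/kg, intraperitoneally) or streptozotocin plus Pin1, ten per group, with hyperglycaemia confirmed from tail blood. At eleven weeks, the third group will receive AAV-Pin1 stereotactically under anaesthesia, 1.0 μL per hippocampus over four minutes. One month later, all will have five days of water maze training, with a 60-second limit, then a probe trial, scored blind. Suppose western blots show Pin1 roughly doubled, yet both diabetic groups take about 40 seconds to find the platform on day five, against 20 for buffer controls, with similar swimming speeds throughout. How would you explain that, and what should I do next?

I have a 20-second deficit to explain, with similar swimming speeds arguing against weakness and the blots showing that the vector expressed. A month is normally enough for AAV expression, and 40 seconds leaves room to see improvement, even if some trials hit the limit.

Only the Pin1 group has surgery, so could injection damage be cancelling a benefit? To hide full rescue, it would have to cost about 20 seconds, as much as diabetes itself. One microlitre entering a hippocampus of roughly 10–15 μL at 0.25 μL per minute is a routine, gentle infusion. Anaesthetic effects and swelling subside over days, against a month of recovery. I'd expect a few seconds at most, unless sections show substantial neuronal loss or gliosis.

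Next I compare the timescales. Streptozotocin at 180 mg/kg usually causes severe insulin deficiency within days. Expression takes roughly two to three weeks to build, so these mice get perhaps two weeks of high Pin1 after about three months of diabetes, which continues throughout testing. That could well limit recovery, but it is a fair test of restoration over this interval. It leaves prevention untested.

Could I be missing partial rescue? Assuming a rough between-mouse standard deviation of 10 seconds, the group difference has a 95% interval of about ±9 seconds. A five-second benefit could hide there, but a return to control performance is very unlikely to.

I'd conclude that doubling hippocampal Pin1 at this stage is insufficient to restore learning, probably because the impairment has other sustaining causes or is already hard to reverse. I'd check that the probe trial agrees, then use the existing tissue to examine neuronal coverage, injection damage, tau phosphorylation and synaptic markers. If delivery looks sound, I'd report the negative result. Any further cohort should test earlier Pin1 against a matched control vector, with an insulin-treated group to show that the deficit can be modified and visible-platform trials to confirm that it is spatial.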